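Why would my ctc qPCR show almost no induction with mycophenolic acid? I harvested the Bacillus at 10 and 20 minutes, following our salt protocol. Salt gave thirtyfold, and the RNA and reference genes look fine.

My best bet is that you harvested too early. Salt activates sigma B through the environmental pathway, giving a strong, synchronous burst at about 10 to 20 minutes. Mycophenolic acid acts through the RsbQP energy pathway, and its response builds over hours, probably because it works indirectly by depleting guanine nucleotides. CCCP, which blocks ATP production directly, acts within minutes. Your salt result shows that the assay and sigma B itself work.

These are the causes I would consider, in order:

1. The sampling missed a slow response. Harvest at 0, 30 and 60 minutes, then at 2, 3, 4 and 6 hours, with a solvent control at each time. A fluorescent reporter can take about three hours to rise halfway, but keep the early samples, since mRNA rises sooner and timing varies with dose and conditions. Start near OD600 0.1 and keep cultures exponential by diluting into matching prewarmed medium, since entering stationary phase induces ctc and would hide the difference.
2. Too little active drug reached the cells. Make a fresh stock in DMSO or methanol, watch for precipitation on dilution, and try about 20, 60 and 120 µg/ml. Avoid ethanol, which is itself an inducer.
3. The medium is bypassing the block. The drug inhibits IMP dehydrogenase, so guanine or guanosine from yeast extract can replenish GTP. It can work in LB, but if growth is unaffected, try a defined medium without purines.
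4. The strain has a defective energy pathway. An rsbP or rsbQ mutant still responds to salt, so check the genotype, particularly if the strain was built for environmental stress work.

The quickest way to separate these is to follow growth across the three doses before extracting more RNA. Unchanged growth points to the stock, dose or medium. If growth slows, run the time course at a dose that slows it without stopping it. Use equal RNA inputs and recheck the reference Cq values at the later times, because GTP depletion can alter rRNA and housekeeping transcripts.

If ctc stays flat through the late samples, test glucose exhaustion as an energy stress control. A response there clears the pathway, and I would then use a fluorescent sigma B reporter to look for pulses that bulk qPCR averages away.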